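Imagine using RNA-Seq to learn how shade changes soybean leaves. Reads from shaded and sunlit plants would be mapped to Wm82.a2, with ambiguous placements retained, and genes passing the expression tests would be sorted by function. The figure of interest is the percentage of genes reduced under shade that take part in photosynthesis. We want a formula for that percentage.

With P photosynthesis genes among N reduced models, the obvious formula is 100P/N. But Wm82.a2 also calls some ribosomal DNA segments genes, and R such hits enlarge only the denominator, so the corrected share is 100P/(N − R). In immature cotyledons, R can be a quarter to a third of N, although leaves are untested. Find R by comparing hits with nuclear and organellar rRNA sequences and reviewing borderline cases. If none match, keep 100P/N. If any do, give both directions' totals with and without them, and use the corrected share.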